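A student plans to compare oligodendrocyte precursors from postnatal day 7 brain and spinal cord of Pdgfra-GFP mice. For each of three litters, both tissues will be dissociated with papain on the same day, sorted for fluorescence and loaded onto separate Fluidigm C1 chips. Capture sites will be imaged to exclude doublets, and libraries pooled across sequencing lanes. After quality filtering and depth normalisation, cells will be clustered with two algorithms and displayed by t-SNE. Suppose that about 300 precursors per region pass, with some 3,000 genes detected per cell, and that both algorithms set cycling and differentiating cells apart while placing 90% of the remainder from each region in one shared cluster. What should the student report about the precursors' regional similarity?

If the shared cluster turned out to be misleading, some step would have had to erase a regional difference without disturbing the quality checks. Separate chips are the obvious suspect, since chip and region coincide within each litter. Chip effects, however, usually push samples apart. To merge distinct populations, they would have to cancel the biological difference across many genes in three litters, which is implausible. No batch integration that might force the regions together is described.

Dropout could instead blur the distinction. Yet 300 cells per region at about 3,000 genes each is ample for finding substantially different cell types, and both algorithms resolve cycling and differentiating cells. That is a useful internal demonstration of sensitivity. Those are strong programmes, so a few regional genes, such as spinal Hox genes, could still differ without splitting the cluster, but a comparably large regional programme is unlikely to be hidden.

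The step least visible to the controls is dissociation and capture. Warm papain digestion induces stress genes and strips processes, while sorting and the C1 may favour certain cells. To manufacture the result, these steps would have to overwrite regional identity or lose most of a distinct population. A shared stress response generally adds to existing expression, and the surviving cell-state structure argues against wholesale erasure. Loss of a rare subtype is possible but would leave the main finding intact.

The student should report that Pdgfra-GFP precursors from postnatal day 7 brain and spinal cord are broadly similar transcriptionally, with 90% of the non-cycling, non-differentiating cells from each region sharing one cluster under both algorithms. At this resolution, cell state explains more of the structure than region does. The claim should rest on the cluster assignments, with t-SNE as illustration, and need not imply identity in every gene or function.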